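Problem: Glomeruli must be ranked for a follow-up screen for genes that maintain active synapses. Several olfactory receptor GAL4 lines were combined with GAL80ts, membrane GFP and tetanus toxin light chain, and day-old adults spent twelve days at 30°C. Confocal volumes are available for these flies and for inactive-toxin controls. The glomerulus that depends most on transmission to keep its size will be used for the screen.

Repeat the measurements with the mildest effective induction before ranking anything. Raise the flies at 17°C, hold them there until about eight days after eclosion, and then give about four days at 27.5°C. Treat the controls identically.

The toxin can injure adult axons, particularly in young animals and at high expression. Your current ranking could therefore favor the strongest driver or the most fragile neurons, and the screen would then recover modifiers of injury. Inactive toxin cannot settle this, since it lacks both the blocking and the damaging activity.

For each driver, try a few ages, temperatures and durations, because the suggested values rest on one neuron class and may leave some damage. Inspect coded images for beaded, broken or missing axons first. Where these appear, use older flies or a cooler or briefer shift. Check by imaging projection neuron odor responses that transmission is still blocked.

Then compare raw volumes between active and inactive toxin within each line, and choose among lines that have blocked output and healthy-looking axons.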